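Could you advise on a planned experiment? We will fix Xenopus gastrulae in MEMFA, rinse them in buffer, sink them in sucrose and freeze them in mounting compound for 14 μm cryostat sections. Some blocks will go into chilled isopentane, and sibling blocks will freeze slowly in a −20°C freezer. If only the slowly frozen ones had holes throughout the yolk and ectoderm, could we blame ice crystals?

Broken yolk does bring to mind an embedding problem, in which a dense specimen holds on to one liquid and so refuses the next. In paraffin work on these stages, retained alcohol probably keeps the wax out. That is the suggested reason why 12–16 hours of xylene, followed by an hour in wax at 65°C, is reported to help.

That explanation requires alcohol to be removed and wax to be let in. Your embryos meet neither, so a clearing step would have nothing to do. Both groups also get the same sucrose soak, and differ only in freezing.

You could therefore take the ordinary view that slow cooling grew large crystals, which left holes. Freeze the remaining embryos quickly in isopentane and cut them as planned.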